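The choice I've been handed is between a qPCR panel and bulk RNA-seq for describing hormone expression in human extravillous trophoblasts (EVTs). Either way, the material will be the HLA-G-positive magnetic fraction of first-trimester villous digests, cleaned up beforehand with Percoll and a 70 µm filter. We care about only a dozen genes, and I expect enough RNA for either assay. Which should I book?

I should book qPCR, which is enough for a dozen genes, and examine the eluate before lysing it. That examination matters more than the platform. Selection from these digests can retain pieces of syncytiotrophoblast loaded with CGB transcripts, and either assay would report their RNA as though EVTs had made it.

My check will be a Hoechst-stained aliquot, counted to about 600 objects. EVTs have a single nucleus, whereas the larger syncytial pieces have about 5–15, and I must take care not to confuse them with aggregates. Seeing none means they make up less than about 0.5%. I would then keep the protocol and spot-check later batches, remaining wary of very abundant syncytial messages.

Seeing any means testing CGB in whole eluate against mononucleated cells picked by pipette under the microscope, with high HLA-G and MMP2 confirming their identity. If the pieces change my result, picking is workable for small samples, though unproven in bulk. If there are too many for that, I'll try a mesh of about 20 µm and count remaining fragments and recovered EVTs before committing samples.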